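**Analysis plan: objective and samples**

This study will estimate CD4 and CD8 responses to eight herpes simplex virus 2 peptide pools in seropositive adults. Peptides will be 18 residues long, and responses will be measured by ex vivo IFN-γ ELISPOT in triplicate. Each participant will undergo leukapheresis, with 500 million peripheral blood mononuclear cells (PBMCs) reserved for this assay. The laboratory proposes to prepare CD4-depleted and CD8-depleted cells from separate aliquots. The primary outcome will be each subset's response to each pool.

**Choice of preparation.** Separate depletions become a handicap when both subsets must be measured from scarce blood. In that circumstance, one anti-CD8 separation halves the requirement, since CD8 cells retained on M-450 beads give counts similar to CD4-depleted PBMCs for known responses to this virus. Here, eight pools and two controls in triplicate require 30 wells per subset, or 30 million starting PBMCs altogether. The allocation of 500 million far exceeds that, so saving cells offers no practical benefit.

**Sample processing.**

1. Staff will count out two aliquots of 20 million PBMCs, allowing a margin for pipetting and purity checks.
2. One will receive washed anti-CD4 M-450 Dynabeads and the other anti-CD8 beads, at about five beads per expected target cell. Both will be mixed for 20 minutes at 4°C.
3. After magnetic separation, unbound cells will be retained and beads discarded. Flow cytometry will be used to confirm depletion above 95%.
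4. Each preparation will be resuspended in 4 ml of medium and plated at 100 µl per well.
5. CD4-depleted wells, which measure CD8 responses, will contain 3.3 µg/ml of each peptide. CD8-depleted wells, which measure CD4 responses, will contain 0.33 µg/ml. Each preparation will have matched DMSO-only and positive controls.
6. Plates will be incubated for 24 hours, developed and counted.

The two concentrations are needed with ordinary depletion as well. CD8 responses to long peptides diminish at the lower dose, and CD4 counts fall at the higher one.

**Calculation and reporting.** The mean of the matching DMSO wells will be subtracted from each pool's mean. Results will be expressed as spots per 500,000 starting PBMCs and summarized across participants by median and interquartile range. Any preparation that fails its depletion check will be remade from the reserve. All participants will be assayed using the two conventional depletions as proposed.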